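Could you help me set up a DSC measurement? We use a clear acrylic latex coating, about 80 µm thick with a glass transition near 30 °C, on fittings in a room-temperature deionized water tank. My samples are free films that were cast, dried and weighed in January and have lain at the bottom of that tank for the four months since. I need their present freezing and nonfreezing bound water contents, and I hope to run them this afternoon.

Seal each piece in a hermetic pan as soon as you have lifted it out and lightly blotted it, so that it keeps its water. Falsely low bound water is a concern when dry film meets water only shortly before scanning, and a week's immersion is the remedy. Yours have had four months, so go ahead today.

Subtract each piece's dry mass from its loaded mass to get total water. If you trim a piece, obtain its dry mass afterward by piercing the pan and drying to constant weight.

Program 5 °C/min between −60 and 60 °C, with a heat, cool and heat sequence followed by the cooling run you will quantify. Integrate the free-water peak near −20 °C and everything in the bound-water region around −40 to −50 °C. Convert heats to masses with 334 J/g, noting that this convention overestimates total bound water.

The colder signal gives freezing bound water, and total water minus both peak masses gives nonfreezing water. Report both per gram of dry polymer, along with the exposure time.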